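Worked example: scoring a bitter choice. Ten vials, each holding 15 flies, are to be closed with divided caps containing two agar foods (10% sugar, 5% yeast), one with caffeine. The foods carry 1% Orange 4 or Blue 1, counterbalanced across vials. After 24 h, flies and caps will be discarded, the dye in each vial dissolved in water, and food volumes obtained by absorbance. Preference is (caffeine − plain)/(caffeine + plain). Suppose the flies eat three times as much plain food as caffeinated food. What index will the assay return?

Let's follow the dye. At roughly 0.5 to 1 µl per fly per day, we have around 10 µl eaten per vial, so neither food runs out. Gut transit takes a few hours against our 24, so most dye emerges, and discarding the flies should remove a similar fraction of each colour.

We also discard whatever lands on the cap. That could be a sizeable share, but equal fractional losses cancel: losing a third turns 7.5 and 2.5 µl into 5 and 1.67 µl, still three to one. To weaken the index even to −0.4, we'd need recovery of the plain food's dye to be about 22% lower than the other's. Since flies move around far faster than food passes through them, and meals mix in the gut, such selective loss is unlikely.

Could the reading saturate? Our 10 µl contains about 100 µg of dye, which in a few millilitres could put blue above the linear range. Ordinary dilution onto the standard curve handles that.

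We should therefore get (1 − 3)/(1 + 3), an index of about −0.5, with either dye assignment. The recovered volumes will understate total intake but preserve the preference.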